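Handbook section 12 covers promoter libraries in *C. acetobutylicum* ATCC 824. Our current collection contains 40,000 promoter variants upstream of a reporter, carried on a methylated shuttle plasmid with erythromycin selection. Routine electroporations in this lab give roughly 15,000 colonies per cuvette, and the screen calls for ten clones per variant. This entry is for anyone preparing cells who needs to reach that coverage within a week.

Colonies arise from cells that take up DNA and survive, and the customary OD600 1 culture supplies few.

1. Harvest at OD600 0.2–0.25, because protocols using young cells can yield around a thousandfold more.
2. Grow 320 mL, about five times the usual volume, to replace the missing biomass.
3. Wash twice in ice-cold anaerobic sucrose-phosphate buffer to remove medium, then concentrate to 1.6 mL for pulsing.
4. Test each batch with a methylated replicating plasmid, because the evidence is limited and other laboratories report mixed outcomes.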